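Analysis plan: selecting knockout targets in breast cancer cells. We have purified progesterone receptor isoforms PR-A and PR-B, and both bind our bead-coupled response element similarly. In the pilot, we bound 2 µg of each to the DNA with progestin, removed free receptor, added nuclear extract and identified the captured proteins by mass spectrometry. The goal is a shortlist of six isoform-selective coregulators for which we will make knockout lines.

The usual analysis ranks PR-B/PR-A ratios at equal input, which can mistake overloading for selectivity. Coactivator recovery can fall as receptor increases, even below DNA capacity and after free receptor is removed. Isoforms that bind DNA alike may peak several-fold apart. We will therefore establish inputs before ranking targets.

With DNA, extract, volume, incubation, washes and progestin fixed, each isoform will go through the complete pulldown at 0.06 to 4 µg in twofold steps, alongside receptor-free beads. We will blot for a benchmark coactivator established for both isoforms and excluded from our shortlist, a second coactivator, a shared receptor epitope and a receptor-independent loading control.

Each isoform's input will be the lowest giving near-maximal benchmark signal above background, provided the second coactivator also recovers well. A maximum at either end will require extending the series.

Three independent pulldowns at those inputs will supply absolute recovery and (signal − no-receptor signal) / receptor retained after washing. Evidence for the decline is limited, and PR may not show it. Targets must remain selective at neighboring inputs and in chromatin immunoprecipitation before knockouts begin.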